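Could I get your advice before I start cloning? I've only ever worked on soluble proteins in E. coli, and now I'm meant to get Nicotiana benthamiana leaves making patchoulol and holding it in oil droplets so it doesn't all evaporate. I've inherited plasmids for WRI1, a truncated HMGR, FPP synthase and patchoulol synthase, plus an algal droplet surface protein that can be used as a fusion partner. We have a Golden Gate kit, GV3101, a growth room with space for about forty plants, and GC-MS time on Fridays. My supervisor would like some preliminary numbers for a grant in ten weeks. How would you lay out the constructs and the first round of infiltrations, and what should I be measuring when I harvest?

I'd start with unfused enzymes and free droplet protein, since the oil traps patchoulol without any anchoring. Clone each gene separately in a 35S binary vector so you can mix strains, reusing inherited plasmids if suitable. Add P19 and one fusion of synthase to droplet protein with a flexible linker.

Compare five treatments, all with P19: empty vector; synthase alone; synthase, HMGR and FPP synthase; those three plus WRI1 and droplet protein; and that mix with the fusion replacing free synthase and droplet protein. Use six plants each, sowing now and in staggered batches.

Infiltrate four- to five-week-old plants at OD600 0.2 per strain, equalizing totals with empty vector. Resuspend in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 micromolar acetosyringone, and rest for two hours first.

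Harvest five days later, timed for Friday. Weigh, freeze and grind leaf discs, then extract in hexane with an internal standard. Don't freeze-dry or evaporate to dryness, as you'll lose product. Quantify patchoulol per gram against an authentic standard, measure triacylglycerol, and check droplets with Nile red. Trapping headspace volatiles would help distinguish retention from production.

Aim to infiltrate by week five, leaving time for a repeat. If leaves brown, halve the WRI1 and HMGR inocula. If yields are low, try targeting both synthases to plastids. If you later anchor FPP synthase too, test the pair beside the best single fusion, since anchored proteins may compete for droplet surface, though this doesn't always cost yield.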